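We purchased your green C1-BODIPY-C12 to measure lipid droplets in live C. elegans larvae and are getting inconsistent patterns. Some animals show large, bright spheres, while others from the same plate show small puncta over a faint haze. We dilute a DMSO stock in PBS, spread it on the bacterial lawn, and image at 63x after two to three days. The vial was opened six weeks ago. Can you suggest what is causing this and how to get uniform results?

The likeliest cause is that the animals differ in stage or feeding state. Over two to three days, an unsynchronised plate accumulates mixed ages and may run short of food, and both strongly affect droplet size. Compare the two patterns by DIC to see whether they track with stage, looking out for dauers and larvae entering dauer, which stockpile fat in enlarged droplets. To fix this, start with synchronised L1s, keep food plentiful, and image at one stage, such as mid L4, about 40 to 48 hours later at 20°C.

You may also be seeing two compartments, because this dye labels both lipid droplets and gut granules, which are lysosome-related organelles. In late non-dauer larvae, granules are bright and droplets faint, whereas in newly formed daf-2 dauers the bright spheres are mostly droplets. Starvation-induced dauers may not behave the same way. Size alone will not distinguish the compartments. Check both kinds of animal in the DAPI channel, where granules autofluoresce and droplets do not, and image undyed worms at your usual green settings. Exclude the autofluorescent structures from your measurements, but do not exclude by dye brightness. If in doubt, image a stage-matched mutant lacking granules, such as glo-4, in which droplets should persist.

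Uneven dosing is the third candidate, particularly if animals of the same stage differ greatly in total brightness. The dye is poorly soluble in PBS and can dry in patches. Dilute it freshly to about 5 µM, mix well, and cover the whole lawn, using roughly 0.5 ml per 6 cm plate, or mix it into concentrated bacteria before seeding. Dry the plates in the dark and check the lawn for even fluorescence.

The vial's age is unlikely to explain differences within one plate. Six weeks is normally fine if the stock was kept dry, dark and at minus 20°C, though I would redissolve it fully and make single-use aliquots.

Before imaging, move worms to an unlabelled lawn for about 30 minutes to clear dye from the gut lumen. Image the same intestinal region at the same depth, within 15 minutes of mounting, with fixed settings that avoid saturation. Use a confocal if possible, since out-of-focus light adds haze. If matched animals still vary, confirm the pattern with Nile Red staining of fixed worms, or use DHS-3::GFP with a red fatty acid dye.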